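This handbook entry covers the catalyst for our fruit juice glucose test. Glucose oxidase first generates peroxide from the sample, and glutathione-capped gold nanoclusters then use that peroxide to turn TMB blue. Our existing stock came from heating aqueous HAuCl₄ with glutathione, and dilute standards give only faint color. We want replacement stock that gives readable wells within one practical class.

1. Adjust the gold-glutathione mixture to about pH 10 with NaOH before heating. Otherwise it stays near pH 2 and yields similarly sized clusters with roughly a thirtieth of the activity.
2. Heat for 24 hours at 70 °C to grow the clusters, then exchange the buffer to remove leftover reagents.
3. Develop the color near pH 3 after the oxidase step, because the clusters work poorly at neutrality.
4. Compare initial rates with the old stock at matched gold, subtracting blanks. The benefit is untested in juice and may be smaller.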